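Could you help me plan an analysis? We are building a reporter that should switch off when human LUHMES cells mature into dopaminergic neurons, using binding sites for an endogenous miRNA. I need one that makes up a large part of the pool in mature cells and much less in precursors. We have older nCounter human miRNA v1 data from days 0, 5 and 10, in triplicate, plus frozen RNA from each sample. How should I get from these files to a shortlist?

Your best candidate may be missing from the counts. The v1 kit can fail to detect miR-124 even in neurons where qPCR indicates that it dominates, and validating only the biggest risers would leave that hidden. If a missed species holds three quarters of the pool, every other share appears four times too large, which can create false increases during maturation.

1. List the miRNAs you expect in precursors and neurons. Check them against the probe list and unfiltered counts. Choose miR-124 for qPCR now, along with any expected species that is absent or near background.

2. Choose at least two anchors, meaning miRNAs quantifiable on both platforms. They may change during differentiation, but must be well above background wherever you use them. Add a few other detected miRNAs for comparison.

3. Normalize the counts to the positive controls, and run qPCR on the matching frozen RNA. Confirm that detected miRNAs show similar fold changes on both platforms, using ΔΔCq with a reference such as 5S rRNA.

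4. For every replicate, day and anchor, calculate estimated target counts = anchor counts × 2^(Cq of anchor − Cq of target). Then average across anchors.

5. Put that average in place of the failed reading and recompute all totals, shares and ranks. Draw your shortlist from this table, labeling the qPCR-derived values in every figure. Skip substitution if the panel tracks the target or qPCR shows that it is scarce.

6. Report how far the anchors differ, and see whether each alone gives the same shortlist. The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes, which matching fold changes cannot fully establish. If you need exact percentages, calibrate target and anchors with synthetic RNA standards.

Evidence for the miR-124 gap is sparse, covers only this kit version and does not establish a cause. You can test it directly by running synthetic miR-124 on the panel, and should do so before assuming that a newer kit shares it.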